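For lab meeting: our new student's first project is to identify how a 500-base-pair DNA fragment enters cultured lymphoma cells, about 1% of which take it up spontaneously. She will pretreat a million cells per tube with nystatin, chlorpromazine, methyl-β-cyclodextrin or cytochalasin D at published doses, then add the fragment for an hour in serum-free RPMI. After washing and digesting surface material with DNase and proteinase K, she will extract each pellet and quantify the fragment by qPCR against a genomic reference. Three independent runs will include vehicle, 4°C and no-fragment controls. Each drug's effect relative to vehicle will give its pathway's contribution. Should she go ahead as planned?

What we get from the qPCR is the number of amplifiable fragments surviving digestion, averaged over every genome in the pellet. Only about 10,000 cells per tube take up the DNA, so we need to ask what the other 990,000 contribute. If each positive cell held, say, a thousand copies, just ten residual copies on each negative cell would match the entire signal.

DNase and proteinase K should remove most surface material, and the 4°C tubes estimate what remains. The no-fragment tubes cover reagent contamination, and the genomic reference corrects for cell loss. We can therefore probably detect temperature-dependent uptake in untreated cells.

Our trouble starts with the drugs. Methyl-β-cyclodextrin extracts cholesterol, nystatin forms sterol-dependent pores, and chlorpromazine disrupts membranes, all of which can be harsher without serum. Published doses do not establish that our cells tolerate them. DNase may clear fragments from cells that stay permeable, but cells that leak and reseal would protect them. If even 1% did so, they could rival the population we care about and conceal real inhibition. Conversely, killing the rare uptake-competent cells would look like a blocked pathway while barely changing the genomic reference or overall viability. Vehicle controls cannot reveal either effect, and three runs would simply reproduce it.

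Even with healthy cells, we could not read the effects as pathway shares. Cholesterol depletion affects both caveolar and clathrin-mediated uptake, actin serves several routes, and blocking one route can increase another.

As planned, she runs a serious risk of assigning a pathway to a drug artifact, so we should redesign before she starts. We should have her follow a fluorescent fragment cell by cell, using imaging flow cytometry with a viability dye and absolute counts to distinguish internal uptake from surface binding, leakage and cell loss. She should titrate the drugs against known cargoes such as transferrin and dextran, and treat any inhibition at tolerated doses as identifying candidate routes.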